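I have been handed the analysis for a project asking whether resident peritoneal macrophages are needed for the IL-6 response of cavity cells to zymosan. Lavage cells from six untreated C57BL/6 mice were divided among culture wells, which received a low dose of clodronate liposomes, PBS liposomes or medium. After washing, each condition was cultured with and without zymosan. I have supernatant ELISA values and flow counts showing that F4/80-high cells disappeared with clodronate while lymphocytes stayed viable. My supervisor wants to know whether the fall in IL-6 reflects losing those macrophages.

My first question is which cells the liposomes could have reached. When they are injected into a living mouse's abdomen, they travel by lymph to the bloodstream, and even a small dose kills most Kupffer cells. Some omental macrophages seem to go as well. With that design I would want early tissue samples and TIM4 staining before blaming the cavity population.

Here the liposomes went into wells, and the donors were untreated. No liver or omentum was exposed, and neither could contribute to these supernatants. The ordinary comparison will therefore answer the question.

I will average technical replicates, subtract the matching unstimulated value, and compare clodronate with PBS liposomes within each donor. That gives me six pairs, from which I will report the mean difference and its confidence interval. The medium wells will tell me whether the lipid carrier has an effect of its own, and the flow counts already document the depletion.

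If the drop is consistent, I will write that the full IL-6 response of these cultures depends on peritoneal macrophages. I see no reason to request more animals.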